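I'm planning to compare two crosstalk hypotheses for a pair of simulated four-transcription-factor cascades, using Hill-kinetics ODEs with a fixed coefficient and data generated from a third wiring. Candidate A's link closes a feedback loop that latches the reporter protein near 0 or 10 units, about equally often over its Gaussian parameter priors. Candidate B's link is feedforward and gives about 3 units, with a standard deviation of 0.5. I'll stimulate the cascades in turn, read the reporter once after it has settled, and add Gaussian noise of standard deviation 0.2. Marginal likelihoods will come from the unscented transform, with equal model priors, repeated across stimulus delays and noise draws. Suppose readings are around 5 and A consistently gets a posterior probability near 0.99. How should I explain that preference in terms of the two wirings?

The obvious reading is that A's feedback loop explains the data better, because B's feedforward link cannot drive the reporter high enough. But A settles near 0 or 10 and essentially never gives 5, so its win needs checking.

The unscented transform, used this way, replaces each model's predictions with a single Gaussian. If the sigma points sample both latched states, A gets a mean near 5 and a standard deviation near 5, putting its peak in the empty gap. Its density at your reading is then roughly 0.08. B's standard deviation including noise is about 0.54, so 5 lies 3.7 standard deviations out, with a density of roughly 0.00075. That ratio of about 100 to 1 reproduces your 0.99.

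Under A's actual distribution, with tight peaks, a reading of 5 is about 25 noise standard deviations from either state, and its likelihood is effectively zero. Repeating over delays and noise draws simply repeats the same approximation error.

The preference is therefore an artefact, and you should not give it a mechanistic explanation. Recompute the marginal likelihoods by sampling the priors, simulating the ODEs and averaging the measurement likelihoods, or use a Gaussian mixture that preserves both peaks. The ranking should reverse strongly in favour of B, although B also fits poorly, consistent with the data coming from a third wiring.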